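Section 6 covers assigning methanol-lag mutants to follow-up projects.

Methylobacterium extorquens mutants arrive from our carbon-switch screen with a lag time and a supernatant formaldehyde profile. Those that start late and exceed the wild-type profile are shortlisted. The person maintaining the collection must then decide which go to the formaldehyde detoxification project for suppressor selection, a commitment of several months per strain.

Every formaldehyde value in these records was measured outside the cells. Late starters can release several times the usual amount without internal buildup or death, so complete these steps before assigning any strain.

1. Set up methanol cultures near OD600 0.2, budgeting more than 5 mL per harvest. Thin, lagging cultures yield too little material. Standardize lanthanides, which can depress internal peaks about threefold.
2. Harvest mutants and wild type every two to three hours across the lag. Sparse sampling misses early peaks, and wild type also surges briefly.
3. Log OD600 and colony counts, because turbidity cannot distinguish waiting cells from dead ones.
4. Pellet 5 mL at 16,000 × g without delay. Reserve all supernatant for Nash and formate assays. Any left behind contributes formaldehyde equal to its volume times its concentration.
5. Suspend cells in a small, logged volume of 25 mM Tris-HCl, pH 8.0, plus 150 mM NaCl. Pilot this volume so that wild type is clearly detectable.
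6. Alternate one minute of bead-beating with two minutes on ice, five times, to break cells without overheating. Centrifuge off debris.
7. React triplicate 50 µL portions with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Develop with a uniform volume of 33 mM sodium periodate. Read at 550 nm against fresh 0.1–100 µM standards, and verify spike recovery.
8. Correct for dilution using lysate concentration × suspension volume ÷ (harvested cell count × mean cell volume by microscopy). Expect roughly half a millimolar in wild type growing exponentially on methanol.
9. Assign strains with internal excess and declining viability to detoxification work, especially if methanol consumption pauses. Assign viable strains with normal pools and high external formaldehyde and formate to carbon-loss work.

Keep assignments provisional, since these patterns are correlations from few mutants. Use the accompanying wild type instead of fixed thresholds, and remember that lysates mix periplasm with cytoplasm.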